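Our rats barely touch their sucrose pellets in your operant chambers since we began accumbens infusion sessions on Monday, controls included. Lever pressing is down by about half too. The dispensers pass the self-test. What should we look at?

With controls affected, my first suspect is the infusion procedure, through restraint stress, vehicle or tissue irritation. First, though, offer the pellets in the home cage on an infusion-free day. If they refuse, try a fresh batch and check weights, water, implant sites and whether food rations increased on Monday.

If they eat, run separate sessions with no infusion, mock infusion and vehicle. A drop after mock infusion means they need several days of handling practice and 10 to 15 minutes to settle before testing. A drop only after vehicle points to the solution or delivery. Use fresh sterile aCSF near pH 7.4, minimize DMSO, check injector length, and give 0.3 to 0.5 microliters per side over two minutes.

Resume dosing once vehicle performance is back near baseline.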